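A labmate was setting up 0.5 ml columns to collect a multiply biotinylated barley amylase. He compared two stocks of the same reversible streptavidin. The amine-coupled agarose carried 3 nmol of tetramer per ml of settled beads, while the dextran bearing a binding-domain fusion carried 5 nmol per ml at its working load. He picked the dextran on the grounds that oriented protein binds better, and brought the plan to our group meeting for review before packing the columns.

Picking the oriented resin is the usual approach, and its flaw is that it ignores how much ligand the beads hold. That matters when a fusion packs so sparsely that dense amine coupling outweighs its better efficiency. Here the fusion is the denser stock, at 5 against 3 nmol/ml, so the problem does not arise. Multiplying density by provisional values of 1.5 and 1.0 targets per tetramer gives 7.5 against 3 nmol/ml. He should go ahead with the dextran, overloading one column to confirm the estimate for amylase.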